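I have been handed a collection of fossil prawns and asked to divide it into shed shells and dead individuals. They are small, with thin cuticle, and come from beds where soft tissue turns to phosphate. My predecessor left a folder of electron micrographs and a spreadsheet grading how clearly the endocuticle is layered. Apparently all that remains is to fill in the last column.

The thin cuticle is what catches my attention. Reading good lamination as a carcass is a habit from heavily armoured lobsters, and prawns like these can shed shells with the finest inner layers intact. I cannot turn those grades into even "probable carcass".

What I need is muscle. First I'll establish whether comparable specimens from these beds regularly have it, because otherwise an empty body tells me nothing. Then I'll search each fossil in visible and 365 nm light. Finding muscle settles it as a carcass. Cuticle glows too, so for apparently empty bodies I'll compare peak-normalised spectra from several spots with known examples of both tissues.

A well-exposed body without the expected muscle goes down as a moult. I'll be surest when the carapace alone has gone, leaving sternum, limbs and pleon joined, and the sediment indicates calm, rapid covering. Anything else stays indeterminate.

The evidence for laminated moults is slim and gives me no error rate. Once my assignments are fixed, I can set the old grades beside them and see how this species behaves.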